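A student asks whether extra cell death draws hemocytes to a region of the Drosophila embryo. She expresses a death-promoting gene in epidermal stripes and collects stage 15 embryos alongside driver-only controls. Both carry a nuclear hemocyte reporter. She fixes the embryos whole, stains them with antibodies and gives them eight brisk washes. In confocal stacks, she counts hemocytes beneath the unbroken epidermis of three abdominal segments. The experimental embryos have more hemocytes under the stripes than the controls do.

**Question 1. Could the eight washes have determined which hemocytes she counted?**

No. That concern applies to hemocytes exposed on the outside of a dissected organ, such as an imaginal disc. There, skipping washes leaves an erratic background, three or four gentle 10-minute washes tend to leave mainly recruited cells, and harsh treatment removes nearly everything. Not every lab finds this, so check it with a wash series if you count cells on discs. Her hemocytes lie beneath unbroken epidermis in a fixed embryo, where moving buffer cannot carry them off. She can keep her protocol and her images.

**Question 2. How should she complete the comparison?**

She should follow the ordinary procedure for counting cells inside tissue.

1. Confirm that the embryos match in stage and orientation, because hemocyte distribution changes during development.
2. Have a colleague conceal the genotypes.
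3. Mark the same segments in each embryo, and use one rule to define regions beneath and between the stripes, down to a set depth.
4. Confirm that nuclei are clearly visible at that depth in both groups.
5. Count each reporter-positive nucleus once, following it through adjacent slices.
6. Divide each count by the volume of its region.
7. Compare the densities between genotypes, treating each embryo as one observation and allowing for collection day. Give the difference with a confidence interval.

**Question 3. What may she conclude if the difference holds across independent collections?**

She may take it at face value: more hemocytes are present beneath the dying stripes. If density between the stripes is unchanged or lower, that supports local accumulation over a general rise in hemocyte number. Fixed images cannot show whether the cells arrive more often or stay longer, which would take live imaging. She should report the result simply as hemocytes per unit volume.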